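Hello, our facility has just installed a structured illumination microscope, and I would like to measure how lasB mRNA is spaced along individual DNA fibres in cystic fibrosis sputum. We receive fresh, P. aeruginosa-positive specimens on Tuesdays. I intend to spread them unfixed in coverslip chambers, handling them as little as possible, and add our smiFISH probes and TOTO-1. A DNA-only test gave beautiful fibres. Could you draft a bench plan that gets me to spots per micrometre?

Counting spots on untouched sputum would give a density that is far too low, perhaps zero. The fibre DNA keeps probes away from the RNA bound to it, and better resolution cannot reveal an unlabelled molecule. Your most important step is a controlled, partial digestion, which can brighten sputum signal by roughly an order of magnitude.

1. Divide each specimen into matched portions and rinse gently. Do not fix or permeabilise them.
2. Make up RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris (pH 7.5) and 25 mM MgCl2, with added CaCl2. Digest for 30 minutes at 37°C. Stay well below 0.4 mg/mL, which can dissolve sputum.
3. Give one rinse in nuclease-free water.
4. Soak for 15 minutes at 22°C in freshly prepared 40% formamide in 1× SSC.
5. Apply 100 µL of hybridisation mix, with primary probes already annealed to their fluorescent FLAP oligonucleotides. Seal and leave in darkness overnight at 37°C.
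6. Wash carefully, apply 2 µM TOTO-1 for 15 minutes and image, adjusting contrast to the fibres and ignoring bright dead cells.
7. At each dose, record brightness, fibre continuity and the fraction of thresholded probe intensity falling on extracellular DNA. Keep the mildest dose that produces clear spots on unbroken fibres, probably 0.05–0.1 mg/mL. Watch for fragmentation at the upper end.
8. Run scrambled-probe, FLAP-only and sense-strand controls, plus a lasB knockout biofilm, at that dose. Without digestion they would look clean whatever their specificity.
9. Divide spot counts by traced fibre length, consulting the enzyme-free portion for native structure.

Your figure will describe accessible transcripts in a partly digested matrix, so compare only specimens treated identically. Experience with sputum is still slight. Confirm the dose on your own material, and check it again whenever you open a new batch of enzyme.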